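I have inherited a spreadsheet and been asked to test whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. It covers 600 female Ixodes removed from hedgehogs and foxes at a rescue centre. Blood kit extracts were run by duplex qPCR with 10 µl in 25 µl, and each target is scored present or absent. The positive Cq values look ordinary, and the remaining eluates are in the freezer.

My two-by-two table needs trustworthy zeros, and these ticks all came off hosts. Such extracts can shut down qPCR, even from flat ticks, while unaffected ones give normal Cq values. Losing both targets would create extra double negatives and could fake an association. Losing just one would turn coinfections into single infections. Dropping the engorged ticks would fix neither problem.

So bench work comes first. I will choose 50 negative extracts across both hosts and all feeding stages, spike both targets into the master mix, and compare 2, 5 and 10 µl against spike-only wells. I will inspect Cq, but the deciding number is complete failures per target. I need zero, which I expect at about 2 µl, and I will go lower otherwise. Not every lab finds this inhibition, so the panel will show whether we have it.

Then I will retest every extract negative for either target, including single positives, in duplicate at the validated volume. I cannot use panel failure rates as correction factors, because selecting negatives enriches for inhibition. Only after updating the calls will I estimate the odds ratio.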